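When does a blank region on a brain map mean that nothing happened there? Only when it was tested. Imaging software masks out dim areas, and EEG equipment can darken real cortex enough for it to be excluded. Any fixed entry requirement can make unusual positives look like negatives in this way.

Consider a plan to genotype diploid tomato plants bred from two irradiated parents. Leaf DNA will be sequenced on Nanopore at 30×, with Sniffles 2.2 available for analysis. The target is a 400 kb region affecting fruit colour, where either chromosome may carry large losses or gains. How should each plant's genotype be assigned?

A call list is also a masked picture, in which rejection looks like normality. For deletions over 50 kb, Sniffles requires central depth below about 0.66 of flanking depth. Uneven coverage, like the darkening, can make a real feature fail. In human genomes, one deletion can be called while a larger one on the other allele is lost. In tomato this remains a suspicion, but it would credit plants with an intact chromosome that they lack.

Treat a single call as undetermined, and inspect the unmasked picture by plotting binned depth over the region and a few flanking megabases. Rerun with `--long-del-coverage 1.5`, accepting deletions supported by junction reads and depth ratios near 0.5. Loosening the filter may not restore large gains, even with realignment, so identify them from ratios near 1.5 or 2.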